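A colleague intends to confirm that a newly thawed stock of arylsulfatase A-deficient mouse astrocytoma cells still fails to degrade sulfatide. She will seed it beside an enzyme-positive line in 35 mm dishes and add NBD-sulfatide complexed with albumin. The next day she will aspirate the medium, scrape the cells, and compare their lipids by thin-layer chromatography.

She should change her carrier and keep her medium. FuGENE HD triples or quadruples the label associated with these deficient cells relative to albumin. For one dish, she should combine 1.5 µL of it with 5 nmol lipid dissolved in 1.5 µL methanol, load for 6 hours, wash, and chase for 18. Human fibroblast products appear far more strongly outside the cells, so she should chromatograph both fractions, looking for galactosylceramide. Should her positive line release most of its products, she can judge the stock from the medium. Otherwise, she should score both fractions.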